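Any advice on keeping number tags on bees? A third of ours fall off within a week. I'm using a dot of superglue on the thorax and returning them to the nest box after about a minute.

The likeliest problem is that the glue is sticking to hair rather than cuticle. Hold the bee in a marking cage, gently shave a small patch between the wing bases, and press the tag onto a thin film of glue, keeping clear of the wing hinges and neck.

A minute may also be too short. Keep each bee in a ventilated pot with sucrose for 10 to 15 minutes so the glue sets before nestmates can disturb it.

Try this on 20 bees and inspect any shed tags. Hair in the glue means closer shaving is needed, while a clean tag back needs light roughening. If losses continue, switch to fresh gel superglue or the resin adhesive sold with queen tags. A backup paint code preserves identities meanwhile.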